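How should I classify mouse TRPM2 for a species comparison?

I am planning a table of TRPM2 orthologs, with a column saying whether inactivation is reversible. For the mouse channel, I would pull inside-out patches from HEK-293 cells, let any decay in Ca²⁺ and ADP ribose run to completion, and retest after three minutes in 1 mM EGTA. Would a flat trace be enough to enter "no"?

Best answer: Try a wash of 10 mM CDTA, without agonists or Mg²⁺, before entering "no". EGTA leaves about 1 nM free Ca²⁺, whereas CDTA should reach the low picomolar range. Human TRPM2 stays inactivated in EGTA yet can regain some current in CDTA, probably by releasing tightly bound Ca²⁺. That recovery is thinly documented and has no number attached, and nobody should assume it carries over to mouse.

Give separate inactivated patches equally long, Mg²⁺-free washes in EGTA, 10 mM CDTA loaded to about 1 nM free Ca²⁺, or plain 10 mM CDTA. Keep 10 µM dioctanoyl-PIP₂ and 200 µM AMP present to maintain PIP₂ and block endogenous currents. Retest briefly, and don't assume that returning channels are normal, as recovered human ones seem to inactivate much faster.

If EGTA works, you don't need CDTA. If loaded CDTA works where EGTA fails, suspect an effect beyond lowering Ca²⁺. If only plain CDTA works, keep it and provisionally assume Ca²⁺ trapping. If all three fail, enter "no recovery detected" and list the washes.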